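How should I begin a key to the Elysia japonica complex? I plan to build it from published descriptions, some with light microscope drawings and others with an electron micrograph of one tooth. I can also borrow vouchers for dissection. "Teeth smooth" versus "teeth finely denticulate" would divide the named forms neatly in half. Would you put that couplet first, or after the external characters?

A single radula of Elysia aowthai, a member of that complex, can have both smooth and finely denticulate teeth. One slug could therefore follow both leads of your couplet, wherever you put it. Why the teeth vary is unknown.

Your sources also leave "smooth" unconfirmed. Light microscopy can miss fine denticles, and one micrograph says nothing certain about the remaining teeth. There is evidence, though scant, of an older tooth bearing denticles while the active one appears to lack them.

Borrow the vouchers and examine dried, gold-coated radulae by scanning electron microscopy. Make an overview to fix positions, then compare the active tooth with those in the descending limb. If you find no denticles, continue through all the clean, undamaged edges you can see in both limbs, and say how much you covered. If you find both conditions, figure both and give their positions.

Drop that couplet. Compare tooth tips, pericardium and dorsal sinuses, check the groupings against DNA, and build the key from the differences that hold up.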